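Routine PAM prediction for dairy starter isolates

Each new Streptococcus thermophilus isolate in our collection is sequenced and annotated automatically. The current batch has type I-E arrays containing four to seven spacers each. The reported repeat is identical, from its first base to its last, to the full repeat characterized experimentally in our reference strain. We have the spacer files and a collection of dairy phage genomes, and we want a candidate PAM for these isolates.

A rushed logo can mistake one repeatedly sequenced phage for broad support, so concentrate on independent matches. Small arrays can also mislead when software shortens the repeat and leaves the remainder on every spacer. Here the reported repeat equals the complete characterized one, so accept the boundaries and proceed normally.

1. Orient the arrays by the reference repeat, because automatic direction calls can be reversed.

2. Pool the distinct spacers and search the phages, excluding CRISPR arrays because they would contribute repeats as flanks.

3. Stretch each hit to the spacer's full length before applying the mismatch cutoff, since local alignments can omit poorly matching ends.

4. Read about ten bases on both sides from the strand matching the spacer, so that positions are comparable.

5. Remove redundant targets and plot each side, so that duplicates cannot create a signal.

6. Look for a motif immediately 5′ of the protospacer, as type I systems require, with support from several different spacers.

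7. Label it provisional until an interference assay is done, because sequence matches do not demonstrate activity.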